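One extra hydroxyl group, dear colleague, marks a form of the lipid Gb3 that enzyme treatment scarcely clears from the kidneys of mice with Fabry disease. Nobody knows why. Count such forms along with the responsive ones, and the contrast between treatments shrinks.

Cell biologists meet this with DLC1, which can shut down Rho signalling on the underside of a vessel-lining cell while the cell's total stays high. Each measurement buries something that moves under something that doesn't. That brings me to your project.

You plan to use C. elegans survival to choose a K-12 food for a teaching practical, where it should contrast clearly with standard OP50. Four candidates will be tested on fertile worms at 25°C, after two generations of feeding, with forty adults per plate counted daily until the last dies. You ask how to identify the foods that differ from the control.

A lifetime's record also holds responsive and unresponsive parts, which a single test will mix. In your conditions, mortality up to about day 10 of adulthood is the clearable lipid, or the cell's underside. Later mortality changes little or slightly reverses. The usual logrank test weights these periods equally and may reject a candidate that adds 15% to mean lifespan.

You needn't physically isolate anything, because you can weight the early deaths. Write down the generalized Wilcoxon test as primary before starting, using rho = 1 in R's survdiff, stratified by trial. Correct for four comparisons and include the logrank results. Judge the size of each contrast from the mean lifespan difference and its confidence interval, never from the logrank p-value.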